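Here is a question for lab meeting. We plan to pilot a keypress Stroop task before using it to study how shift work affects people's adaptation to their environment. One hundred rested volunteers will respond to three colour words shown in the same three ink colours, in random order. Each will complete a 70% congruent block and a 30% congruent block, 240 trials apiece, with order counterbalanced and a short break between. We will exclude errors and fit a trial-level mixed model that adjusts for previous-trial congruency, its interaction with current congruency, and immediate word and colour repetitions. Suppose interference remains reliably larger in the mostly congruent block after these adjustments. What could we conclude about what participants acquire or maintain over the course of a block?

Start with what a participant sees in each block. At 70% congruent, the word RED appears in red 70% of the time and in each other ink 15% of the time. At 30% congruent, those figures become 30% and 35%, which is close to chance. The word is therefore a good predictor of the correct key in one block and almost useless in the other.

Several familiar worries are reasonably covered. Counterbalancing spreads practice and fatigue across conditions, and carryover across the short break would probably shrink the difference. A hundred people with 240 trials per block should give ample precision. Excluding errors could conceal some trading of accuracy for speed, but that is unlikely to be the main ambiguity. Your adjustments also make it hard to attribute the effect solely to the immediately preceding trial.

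What is the least a participant would need to remember, then? Imagine seeing RED in red ink, then two other words, then RED again. The word may call up the key you pressed three trials ago, helping if you need it again and hindering otherwise. Your model records no word repetition here.

In the mostly congruent block, that recalled key will usually be right on congruent trials and rarely right on incongruent ones. In the other block, it is right about a third of the time for both. Interference would differ between blocks even if each appearance of a word completely overwrote the last, with no knowledge of the proportions and no change in attention.

Reasoning cannot say whether this accounts for all of your effect. It sometimes does, but the evidence is mixed, so check it in the pilot.

I am confident that the result as described would not establish anything acquired or maintained across a block. Find each word's most recent occurrence within the block, code whether its response matches the current one, and add that to your model. If the block difference vanishes, recent retrieval is enough to explain it, and I would not use that difference to measure sustained adaptation in shift workers.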